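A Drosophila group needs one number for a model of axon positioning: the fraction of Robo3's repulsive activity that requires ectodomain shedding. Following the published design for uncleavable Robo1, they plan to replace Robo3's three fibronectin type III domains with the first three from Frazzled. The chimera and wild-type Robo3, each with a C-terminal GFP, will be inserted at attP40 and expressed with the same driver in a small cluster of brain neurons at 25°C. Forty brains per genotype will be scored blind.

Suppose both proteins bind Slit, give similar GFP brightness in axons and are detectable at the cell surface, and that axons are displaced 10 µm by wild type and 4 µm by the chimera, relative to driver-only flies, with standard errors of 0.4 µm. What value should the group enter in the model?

The tempting value is 1 minus 4/10, or 0.6, with a standard error of about 0.04. Noise is clearly not my problem. The shared insertion site, driver and similar axonal GFP argue against a dosage difference, while Slit binding and surface detection exclude gross misfolding or trafficking failure.

But that calculation needs the chimera to be unshed, and what tells me it is? The swap was designed for Robo1. Sheddases such as Kuzbanian depend heavily on the shape and accessibility of the region next to the membrane, with only loose sequence preferences. Frazzled domains are therefore not a portable guarantee of resistance. In Robo3 they sit beside a different stalk and create new junctions, and the cleavage site, if there is one, might lie outside the replaced segment. None of the controls tests this. In particular, a C-terminal GFP can remain in the axon after the ectodomain has gone.

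Does the reduced displacement itself show that cleavage was blocked? That would be circular, because replacing three domains could weaken clustering or signalling while preserving Slit binding.

Can I at least call 0.6 a bound? Assuming displacement scales linearly with activity, a swap that blocked only three quarters of shedding and did nothing else would imply a true fraction of 0.8. A swap that left shedding intact and impaired signalling would be compatible with zero. The error could run either way.

I am confident that these data show a 60% loss of displacement from the swap, and equally confident that they do not determine the shedding fraction. I would leave that parameter free in the model. Before scoring brains, I would compare ectodomain release from the two Robo3 proteins by immunoblot, and if the chimera proves resistant, fix a value only once an independent block, such as a small stalk mutation, gives a similar loss.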